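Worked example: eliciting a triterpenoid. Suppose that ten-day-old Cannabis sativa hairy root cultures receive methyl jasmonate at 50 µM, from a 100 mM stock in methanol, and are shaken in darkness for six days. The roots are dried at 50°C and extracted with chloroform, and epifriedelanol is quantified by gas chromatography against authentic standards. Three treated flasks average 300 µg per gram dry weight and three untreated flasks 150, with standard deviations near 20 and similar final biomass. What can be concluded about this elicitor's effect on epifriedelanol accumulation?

Let's start with what else went into the treated flasks. Going from 100 mM to 50 µM is a 2,000-fold dilution, so we added 0.05% methanol, about 12 mM, which the untreated flasks lacked. Plant cells can metabolise methanol and respond to it, so it is not strictly inert. However, to explain this result, that single small dose would have to double a triterpenoid pool over six days without changing growth. That is unlikely, whereas stimulating triterpenoid synthesis is a well-established action of jasmonates at this concentration. A methanol-matched control would be a tidy addition next time.

Then we ask what else methyl jasmonate does. It can slow growth, which could raise content per gram without any extra product, but the biomass would need to fall by about half, and ours is similar. It is also volatile, though any vapour reaching the control flasks would tend to shrink the difference. Darkness and shaking are shared by both groups.

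Now we take the workup. Epifriedelanol is a saturated, involatile, very water-insoluble alcohol, so it should stay with the roots, survive drying at 50°C and dissolve well in chloroform. Ordinary losses to glass or residual powder should affect both groups alike. Chloroform also extracts sterols and related triterpenoids, so an induced neighbour could inflate the peak. It would have to hide under that peak and contribute as much as the entire control signal, and nothing here suggests that. Residual methyl jasmonate elutes far earlier.

We can conclude that the methyl jasmonate treatment approximately doubled epifriedelanol content, from 150 to 300 µg per gram dry weight, a difference far beyond the flask-to-flask scatter. With similar biomass, the amount in the roots per flask also roughly doubled. The effect is reasonably credited to the elicitor, at this dose and six-day harvest.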